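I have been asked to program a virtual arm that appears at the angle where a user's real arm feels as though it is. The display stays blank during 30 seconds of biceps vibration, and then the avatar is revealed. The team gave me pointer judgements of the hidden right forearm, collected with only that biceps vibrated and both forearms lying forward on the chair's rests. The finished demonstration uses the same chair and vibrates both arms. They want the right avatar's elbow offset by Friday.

My first impulse is to enter the mean shift from the spreadsheet. But that assumes the left vibrator has no bearing on where the right arm feels. These rests hold the forearms parallel, so I should expect about four-fifths of the one-arm illusion, probably because the between-arm difference in spindle signals shrinks. My avatar would appear 2–3° too straight.

Above all, I need calibration data that match the demonstration's posture and stimulation. I will have users tense both arms' flexors on the rests for three seconds at 30–50% effort, then give a baseline. They will judge again 30 seconds into continuing vibration at 80 Hz and about 1 mm. I will shuffle at least three one-arm and three two-arm trials, waiting for baselines to recover.

My offset is the mean of baseline minus vibrated elevation on the two-arm trials. I will subtract it from the user's baseline judgement to place the avatar.

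If the team wants one offset for both modes, I can turn the left rest outward by 90° at equal elevation and recalibrate there. Multiplying by 0.8 is only a thinly supported placeholder, and I cannot assume it holds once users see an arm or move.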